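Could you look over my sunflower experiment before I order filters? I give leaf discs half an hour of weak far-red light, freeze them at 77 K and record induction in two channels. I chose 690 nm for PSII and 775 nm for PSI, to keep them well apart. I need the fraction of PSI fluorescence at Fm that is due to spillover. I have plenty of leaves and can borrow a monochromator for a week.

Your 775 nm channel lies where PSI emission has largely fallen away while PSII's long tail carries on. The extra separation therefore increases PSII's share, and you would mistake that light for spillover. Hold the order and borrow the monochromator.

Keep your pretreatment. Using a fresh, matched disc for each induction, measure replicate values of R = Fv/Fm at 690 nm and at 730, 740, 750, 760, 770 and 780 nm. Take an Fm emission spectrum too. Expect R to dip near 750 nm and climb again, and buy the filter that matches your own dip.

Next, estimate the PSII fraction γ that still gets through. Write γ(λ) = (a + bλ)/Fm(λ), and find a, b and RI by least squares from R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI. RI is the Fv/Fm of PSI alone, so it must fall below all your readings. Each γ must lie between zero and R/R690.

At the chosen wavelength, your spillover fraction is (R/R690 − γ)/(1 − γ). Alongside it, quote the values obtained as γ runs from 0 to 0.20.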